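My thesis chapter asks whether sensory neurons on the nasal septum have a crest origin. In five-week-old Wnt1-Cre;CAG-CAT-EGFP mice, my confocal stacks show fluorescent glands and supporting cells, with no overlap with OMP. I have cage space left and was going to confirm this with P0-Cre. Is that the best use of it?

Spend those cages on a second reporter too. Both drivers can leave neurons dark beside green neighbours with CAG-CAT-EGFP, yet P0-Cre labels a neuronal subset with ROSA26-lacZ.

Put each driver on both reporters and immunostain alongside OMP. Accept absence only after showing that the reporter can recombine when your Cre is active, and that a germline-recombined copy labels virtually every receptor neuron at five weeks. Not every group sees the same pattern, so let your side-by-side sections decide whether it applies.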